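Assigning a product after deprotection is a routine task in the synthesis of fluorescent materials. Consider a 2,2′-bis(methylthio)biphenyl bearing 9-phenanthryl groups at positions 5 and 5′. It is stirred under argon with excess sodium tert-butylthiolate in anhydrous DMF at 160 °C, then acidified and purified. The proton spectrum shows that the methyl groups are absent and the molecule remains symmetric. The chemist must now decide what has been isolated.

Determine the number of sulfur atoms first, and consider their oxidation state afterwards. Although demethylation suggests a dithiol or its cyclic disulfide, these conditions can remove one sulfur and give a dibenzothiophene as the major product. Symmetry and methyl loss cannot separate the three, and both cyclic products lack SH.

Measure the accurate mass using soft ionization and subtract it from that of the precursor. Differences of 28.031, 30.047 and 62.019 indicate the dithiol, disulfide and dibenzothiophene, respectively. Use elemental sulfur analysis wherever fragmentation could account for the loss.

Next, locate the weakly coupled protons adjacent to the central biaryl bond. Ring closure places them in a deshielded bay region, typically beyond δ 8 in CDCl₃ for aryl-substituted compounds. Phenanthrene has downfield bay protons of its own, but these show an ortho coupling of about 8 Hz, so seek a splitting of about 2 Hz or less.

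The closure rests on slight evidence and should be verified for each substrate. The firmest check is comparison with material made from 2,8-dibromodibenzothiophene by borylation and Suzuki coupling.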